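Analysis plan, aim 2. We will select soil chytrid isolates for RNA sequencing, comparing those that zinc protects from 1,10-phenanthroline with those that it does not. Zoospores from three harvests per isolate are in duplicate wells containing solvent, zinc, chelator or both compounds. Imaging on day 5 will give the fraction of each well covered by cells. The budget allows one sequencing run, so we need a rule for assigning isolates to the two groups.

Assign isolates only after a recovery period. Following day 5 imaging, give every well medium without chelator or added zinc, retain the spores, and image again on day 9. For each date, estimate protection as coverage with both compounds minus coverage in identically handled chelator-only wells. A reliable advantage on either date counts as protection. If both treatments regrow equally, or neither regrows, adjust the dose before classifying. Zinc can keep spores alive without permitting growth, so grouping on day 5 alone could put protected isolates among the unprotected and blur the expression comparison.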